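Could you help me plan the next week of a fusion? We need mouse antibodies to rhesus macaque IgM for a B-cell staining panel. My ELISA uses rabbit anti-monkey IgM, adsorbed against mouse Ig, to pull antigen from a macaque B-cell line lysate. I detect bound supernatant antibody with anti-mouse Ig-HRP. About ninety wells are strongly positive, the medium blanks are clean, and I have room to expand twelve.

Your capture serum was adsorbed on mouse Ig, which is mostly IgG, so it may still bind mouse μ chains. Any IgM secretor could then light up with your conjugate, whatever its specificity.

Before expanding, retest all ninety with protein G-HRP, which does not see IgM, beside your present detector. Use an F(ab')2 coat, or protein G will bind the rabbit antibody itself. Favor wells that score both ways and go blank without lysate. Antisera vary, so check yours by adding irrelevant mouse IgM to coated wells without lysate.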